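When you test whether a second mutation enhances an already saturated feeding RNAi response, you need a weaker assay, and a seemingly mild change of protocol can remove almost the whole phenotype. In C. elegans lin-35 mutants, undiluted cel-1 RNAi gives nearly complete L2 arrest, whereas two parts RNAi culture to one part vector, fed to mothers for only 24 hours as adults, gives about 5%. If you aim for the usual half-maximal baseline, you would reject that condition as too weak. Yet it works well: roughly half of lin-35; hpl-2 or lin-35 lin-61 double mutants still arrest, clearly more than either single mutant.

Dilution probably contributes to the drop, but the near-complete arrest apparently comes with longer feeding, starting when the parents are L1 larvae. One possible explanation is a steep knockdown threshold that undiluted food barely crosses. Alternatively, the dose response may be shallow, with the shorter, later exposure doing much of the work.

Copy the whole working protocol before varying its parts. Mix OD600-matched cel-1 and vector cultures 2:1 by volume before seeding plates. Rear animals on OP50 at 20°C, feed first-day gravid adults the mixture for 24 hours, then move them to fresh plates of the same food for a 4-hour egg lay. Remove the adults, keep the progeny at 20°C and score L2 arrest when the same genotype on vector alone reaches adulthood.

To learn what controls your baseline, run the sensitive single mutant on 100%, 67% and 25% cel-1 culture and vector alone side by side, on one feeding schedule. Near-complete arrest at 100% with little at 67% indicates a steep curve, so try fine steps between them if you need to adjust. High arrest at both calls for wider dilution or shorter exposure. Low arrest even at 100% with 24-hour adult feeding points to the schedule, provided that the same undiluted food gives near-complete arrest when parents are fed from L1. If both schedules fail, check the clone and plates.

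Don't assume that the 2:1 ratio carries over to other clones, strains or schedules. A conventional wide dilution series is still right when arrest stays near complete on a 50% mixture. A mid-range baseline is still right when the second mutation could lower sensitivity as well as raise it. A clone that already leaves the single mutants well below saturation needs no weakening.

If you are looking only for enhancement with cel-1 in lin-35, start with the 2:1 mixture and 24-hour adult feeding together, and test the doubles before rejecting a baseline near the floor.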